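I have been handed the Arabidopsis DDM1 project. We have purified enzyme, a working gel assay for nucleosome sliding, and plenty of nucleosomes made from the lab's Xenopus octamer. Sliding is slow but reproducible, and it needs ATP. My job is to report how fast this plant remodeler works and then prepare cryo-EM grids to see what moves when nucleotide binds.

Before booking the microscope, I should think about giving frog histones to a plant enzyme. Yeast INO80 is tens of times slower on frog nucleosomes than on yeast ones, and its structural response to an ATP analog is hidden, although flank-length regulation looks normal. That is only one enzyme, so I need to measure whether DDM1 cares.

I will make a small batch with all four Arabidopsis histones on identical DNA. Frog H4 is acceptable for INO80, but I would have to validate that shortcut here.

I will run both substrates under single-turnover conditions, starting at 40 nM enzyme and 10 nM nucleosomes and confirming saturation. If either reaction outruns my sampling, I will cool both. Fitting the fraction remodeled to y = p + (y0 − p)exp(−kt), with starting fraction y0 and plateau p, gives me each rate constant k.

If the rates differ, I will swap H2A–H2B and H3 separately to locate the effect. Either way, the plant nucleosomes go on my grids, with and without nucleotide.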